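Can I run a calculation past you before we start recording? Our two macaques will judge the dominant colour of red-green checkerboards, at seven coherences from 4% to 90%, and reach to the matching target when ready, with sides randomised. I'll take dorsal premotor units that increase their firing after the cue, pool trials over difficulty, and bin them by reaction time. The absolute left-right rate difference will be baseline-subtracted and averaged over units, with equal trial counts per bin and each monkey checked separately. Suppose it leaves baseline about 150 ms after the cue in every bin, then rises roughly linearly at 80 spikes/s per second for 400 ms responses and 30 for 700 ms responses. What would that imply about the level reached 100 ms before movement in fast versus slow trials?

It would imply about the same level in both, roughly 12 spikes/s for fast trials and 13.5 spikes/s for slow ones.

For a 400 ms response, the point 100 ms before movement falls 300 ms after the cue. The signal has been rising since 150 ms, so it has had 0.15 s at 80 spikes/s per second, giving 12. For a 700 ms response, that point falls at 600 ms, so it has had 0.45 s at 30, giving 13.5. The slow trials climb at a little over a third of the rate but have three times as long. I wouldn't make anything of the remaining 1.5 spikes/s, since moving the shared onset just 30 ms earlier would bring both to 14.4.

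I did wonder about pooling, because your slow bin will hold more hard checkerboards and your fast bin more easy ones. That could account for some of the slope difference, and it would matter if you were claiming that slope tracks reaction time independently of the stimulus. Here, though, you are asking what level those trials reach, and that follows from the measured onset and slopes whatever made the slopes differ.

So the average choice signal would converge on about 12 to 14 spikes/s shortly before the reach, with longer reaction times accompanied by a slower climb to a similar level.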